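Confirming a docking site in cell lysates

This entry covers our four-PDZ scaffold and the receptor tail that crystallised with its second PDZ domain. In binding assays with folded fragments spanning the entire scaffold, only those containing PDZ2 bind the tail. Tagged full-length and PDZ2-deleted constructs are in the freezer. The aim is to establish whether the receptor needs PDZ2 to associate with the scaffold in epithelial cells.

1. Compare wild-type and the deletion directly, expecting binding to fall towards background. Deletions can raise recovery when they open a folded protein and uncover other sites for the motif. Our fragments cover the whole scaffold and identify just one site, so opening would offer the receptor nowhere else to bind.

2. Process a tag-only sample alongside them with identical washes, because this defines what complete loss looks like.

3. Check receptor inputs and confirm that both baits are soluble and intact. A degraded scaffold would also give a weak band.

4. Divide recovered receptor by captured scaffold in at least three independent experiments. This corrects for unequal capture and shows whether wild-type reliably exceeds background.

5. Include a receptor lacking its terminal binding motif, because this tests the same contact without altering the scaffold.

6. If both deletions reduce recovery to background, conclude that association requires PDZ2 and the motif. The structure, fragments and cell data then agree, so no search for further sites is needed.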